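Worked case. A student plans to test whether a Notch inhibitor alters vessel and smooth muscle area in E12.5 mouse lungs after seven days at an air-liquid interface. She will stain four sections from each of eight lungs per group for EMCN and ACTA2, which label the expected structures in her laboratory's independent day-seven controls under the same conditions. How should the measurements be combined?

Stained area can stand for a tissue only if the stain still identifies it after culture. When that link breaks, altered expression masquerades as cell loss. In such explants, WT1 and ALDH1A2 cannot be trusted to outline mesothelium, nor KDR to show vessels, even without treatment.

The danger thus depends on using a marker that is unfaithful in the controls. EMCN and ACTA2 retain their patterns in this system, and are established at her own culture age, so the standard analysis applies.

She should express each marker's area as a fraction of tissue area, using the same settings for both groups. She then averages the four sections from each lung and compares the groups with eight values apiece, treating the lung as the replicate.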